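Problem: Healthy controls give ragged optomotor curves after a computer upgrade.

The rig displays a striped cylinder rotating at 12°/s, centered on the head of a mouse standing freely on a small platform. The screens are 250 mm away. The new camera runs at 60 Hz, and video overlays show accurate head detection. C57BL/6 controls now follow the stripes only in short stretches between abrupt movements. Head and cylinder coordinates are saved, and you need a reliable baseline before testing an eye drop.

Records like these come from a closed loop in which the head positions the cylinder and the cylinder stimulates the mouse. Moving the center widens stripes on one side and narrows them on the other. Done quickly, this can resemble an approaching object. The mouse recoils, the cylinder moves again, and an oscillation develops. A faster computer can therefore make behavior worse even with accurate detection.

The remedy is to make the center follow slowly.

1. Plot head and center coordinates together. Look for bouts in which a shift precedes a jerk that produces another shift.
2. Compute the center from head position p as c[t] = (p[t] + ... + p[t−N+1])/N. Preload the buffer with the first valid position. At 60 Hz, begin with N = 40, which lags by about 0.3 seconds.
3. Apply this only to the center, leaving rotation and scored head angles untouched. Avoid dead zones and speed-adaptive filters, since both pass sudden large movements.
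4. Test live mice, raising N gradually until the bouts vanish. This is the decisive step, and neither a dummy nor a replay can substitute for it. The explanation rests on informal observation, and no best filter has been established, so let your own logs decide.
5. Hold that window constant for treated and control animals.
6. Estimate the spatial frequency error as head-to-center offset divided by screen distance. Here, 10 mm gives up to roughly 4%, which disappears when the mouse settles. A platform about 5 cm across limits the offset.
7. Score the proportion of frames with head velocity within 9°/s of the stimulus. Subtract chance, found by scoring stationary gratings against the same velocity trace. Fit a logistic to the descending limb and read acuity at half-maximum.

Expect healthy controls to peak around 0.2 cycles/degree and reach threshold around 0.4. Check for agitation again whenever software, frame rate or latency changes.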